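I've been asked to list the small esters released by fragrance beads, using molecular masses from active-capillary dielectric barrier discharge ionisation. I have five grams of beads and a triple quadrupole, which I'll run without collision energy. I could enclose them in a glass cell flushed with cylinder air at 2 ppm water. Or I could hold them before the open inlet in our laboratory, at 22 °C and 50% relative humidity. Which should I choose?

The cell sounds cleaner, but its gas also feeds the reaction that makes my molecules visible. Whenever I rely on a reactive step for one modification, I risk others that masquerade as the real thing. I remember a kinase meant to tag a peptide for crystallography, which probably tagged the adjoining linker too, inviting a wrong identification of the bound segment.

My impostors would be ester fragments. I could list light compounds that aren't there and overlook heavier ones that are.

For small ketones, very dry air is known to cause this. Proton transfer persists, instead of giving way to NO⁺ adducts, but comes from m/z 29, probably N₂H⁺. Fragmentation is nearly total, and ordinary scans resemble collision spectra. For esters, that remains my suspicion.

I'll choose the open inlet, since room air usually provides enough water for gentle protonation. First I'll scan a blank from m/z 10 for clusters at 37 and 55. Then I'll run pure ethyl butanoate, which should give mainly 117 and perhaps its hydrate before I trust any masses from the beads.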